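A hasty reader of stained Toxoplasma cysts would say that a membrane protein moves inward with age. In fact, detergent kept in every buffer strips it from the rim of older cysts, whereas a brief pulse leaves it there.

Likewise, a yeast protein can form visible clusters under mild heat, yet miss the pellet when those clusters are spun down. Its association probably breaks during lysis. In both cases, preparation can make something loosely held look absent.

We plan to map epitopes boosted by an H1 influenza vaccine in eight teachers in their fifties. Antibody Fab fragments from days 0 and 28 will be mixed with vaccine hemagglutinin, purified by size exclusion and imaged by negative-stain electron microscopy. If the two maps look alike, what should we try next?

These complexes must also survive a preparation, and the weakest associations usually fail first.

- The detergent or lysis corresponds to the column.
- The vulnerable protein corresponds to a recalled antibody that prefers an older strain. A B cell's many receptors can hold the vaccine antigen together, but a lone Fab probably falls off.
- The bare rim or depleted pellet corresponds to an undercount of boosted sites.

The remedy differs, because here you offer a better binding partner. Such Fabs can appear on a strain resembling the one that primed them, although direct evidence is thin. Add hemagglutinins from the teachers' childhood and early adulthood. Complex both bleeds with each antigen separately, using about 500 µg of digest per 10 µg of antigen for 16–20 hours. Compare days within each antigen, then combine the sites that appeared or increased on any.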